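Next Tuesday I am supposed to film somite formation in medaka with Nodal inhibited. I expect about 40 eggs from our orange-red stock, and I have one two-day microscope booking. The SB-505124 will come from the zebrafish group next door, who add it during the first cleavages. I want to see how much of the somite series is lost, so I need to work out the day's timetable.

The entry to get right is when the drug goes in. Borrowing next door's timing could cost me all 40 eggs, since medaka exposed to a Nodal inhibitor before blastula can break apart. That is known only from scant evidence in Cab, with no established cause, so for our stock I count it as a risk. Counting somites gives me no reason to take it.

In the morning I will tease the eggs apart with forceps and plate them in 24-well plates at 28 °C, in 17 mM NaCl, 0.4 mM KCl, 0.27 mM CaCl2 and 0.65 mM MgSO4. Once they reach blastula, stage 11, half will get 7.5 µM SB-505124 and half will get matched solvent. The camera will run every 5 minutes from 8 to 45 hours after fertilization, and I will count at late segmentation. Any remaining somites could reflect earlier signaling or a partial block.

Spare eggs can test early against late dosing another week, each with solvent controls. On Tuesday, the drug waits for stage 11.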